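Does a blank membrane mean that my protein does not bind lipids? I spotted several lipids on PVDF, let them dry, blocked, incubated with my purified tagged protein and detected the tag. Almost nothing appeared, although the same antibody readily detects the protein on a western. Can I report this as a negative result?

Not yet, because blocking before you add the protein can erase a real signal, perhaps by burying the small lipid head groups. Spot a new membrane and dry it. Make fresh 3% BSA in PBS with 0.1% Tween 20, stir in your protein at 1–5 µg/mL, and only then add the membrane. Rock for 1.5 hours at room temperature, then wash and detect normally. Support for this change is limited, so process a pre-blocked strip alongside it, matching protein incubation time and exposure, before you interpret any blank.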